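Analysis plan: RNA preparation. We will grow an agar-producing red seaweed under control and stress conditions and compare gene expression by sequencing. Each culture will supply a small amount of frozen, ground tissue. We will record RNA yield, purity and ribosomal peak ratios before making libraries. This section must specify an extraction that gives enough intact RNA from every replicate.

The seaweed is an agar producer, which changes the usual choice of CTAB for polysaccharide-rich tissue. In *Gelidium vagum* and *Gracilariopsis longissima*, CTAB with lithium chloride gives about a quarter as much RNA as phenol-free guanidine lysis with a silica column, or less, and the RNA is less intact. We will therefore start with the standard RNeasy Plant Mini kit, followed by DNase.

The reason for the difference is unsettled. These reds may contain less column-fouling material than browns, so that rapid RNase inactivation and avoiding precipitation losses count for more. Alternatively, agar may swell in CTAB buffer and trap RNA. Neither explanation alters our starting choice, but the benefit may not hold for other species, sites or seasons.

For unfamiliar material, we will extract three equal portions of one powder by each method, seeking over 1 µg of clean RNA after DNase and a 28S/18S ratio of at least 1.0. This identifies a working method without explaining it. If the column passes and CTAB is not consistently more intact, all samples will go through the column.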